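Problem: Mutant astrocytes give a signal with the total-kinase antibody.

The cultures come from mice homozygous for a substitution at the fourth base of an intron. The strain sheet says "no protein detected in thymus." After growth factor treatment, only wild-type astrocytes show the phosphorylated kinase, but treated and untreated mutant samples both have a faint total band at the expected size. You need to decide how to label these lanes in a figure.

Treat the band as probable residual kinase, and hold off on the label "knockout." A weakened splice donor can yield protein in astrocytes even when thymus appears blank, and missing phosphorylation does not establish missing protein.

Blot wild-type, mutant and validated deletion astrocytes side by side, with and without growth factor, using the total antibody. If only the deletion lacks the band, describe the allele as potentially leaky and use deletion cells wherever complete absence matters. If every genotype has it, the antibody is probably recognizing something else.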